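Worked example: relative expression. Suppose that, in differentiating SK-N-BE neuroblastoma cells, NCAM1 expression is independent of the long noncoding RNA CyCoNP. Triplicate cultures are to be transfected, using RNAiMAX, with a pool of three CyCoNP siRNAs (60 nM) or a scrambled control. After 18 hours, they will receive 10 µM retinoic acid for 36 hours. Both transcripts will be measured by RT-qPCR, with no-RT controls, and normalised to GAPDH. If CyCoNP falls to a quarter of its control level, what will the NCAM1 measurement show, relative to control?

Follow the NCAM1 message from the cell onwards. Both groups receive the same lipid, siRNA concentration and retinoic acid, so any induction of NCAM1 during differentiation occurs in both. On your premise, removing three quarters of CyCoNP changes neither its production nor its decay.

The siRNAs could still reach NCAM1 by another route, through seed matches in its 3′ untranslated region or a general effect on differentiation. A scrambled control does not share those seeds, and 60 nM is high enough for off-target effects. However, pooling reduces each sequence to about 20 nM, and seed effects are usually modest and confined to a minority of transcripts. Nothing given suggests that NCAM1 is among them, so I would not build a shift into the prediction.

Next, the message is extracted and reverse transcribed. Some is lost at each step, but there is no reason for the fraction to differ between groups. Any interaction with other RNAs or proteins should be disrupted by denaturing extraction, residual siRNA should not interfere with an unrelated amplicon, and the no-RT controls cover genomic DNA.

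Finally, the signal is divided by GAPDH. Retinoic acid may alter GAPDH somewhat, but that cancels because both groups receive it. Differences in cell number or RNA input largely cancel too. To produce a false twofold change, the knockdown itself would have to move GAPDH by a full cycle at equal input, and there is no particular reason to expect that.

You should therefore see NCAM1 at about 1.0 times control, with a ΔΔCt near zero and ordinary scatter of roughly 0.8–1.2-fold. CyCoNP will show a ΔΔCt of about +2, corresponding to 0.25 times control.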